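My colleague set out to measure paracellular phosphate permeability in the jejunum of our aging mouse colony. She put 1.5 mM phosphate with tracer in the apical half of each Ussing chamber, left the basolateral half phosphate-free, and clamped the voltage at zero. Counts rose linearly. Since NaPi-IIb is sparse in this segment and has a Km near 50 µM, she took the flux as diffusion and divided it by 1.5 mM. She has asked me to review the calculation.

The calculation gives apparent total permeability. Saturation stops carrier flux from rising, but diffusion at 1.5 mM may still be the smaller part. Neither clamping nor linearity helps, because a carrier runs steadily at zero voltage. The first two steps below matter most.

1. Reverse the experiment in matched tissue, with 1.5 mM phosphate and tracer basolaterally and a phosphate-free apical bath. At zero voltage, purely passive transport makes this flux, Jba, equal to the absorptive flux, Jab.

2. If Jab is greater, take Jab − Jba as active flux and P ≈ Jba/C as passive permeability. Her present figure would be inflated by Jab/Jba, more than twofold if the carrier dominates.

3. Study the routes separately, starting near 0.1 mM for active transport and 70 mM for passive transport. Ringer at pH 6 limits calcium phosphate precipitation.

4. Refine those choices with Jab = Vmax·C/(Km + C) + P·C, estimating Vmax from the difference in step 2. Well above Km, the routes are equal near C = Vmax/P, and an active share below 10% needs about nine times that concentration. Confirm symmetry there with a confidence interval on Jab/Jba.

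5. Cross-check with dilution potentials. Perfuse one side with low-NaCl and then high-phosphate solution, and repeat on the other side. Correct for liquid junction potentials, obtain permeability ratios from the Goldman–Hodgkin–Katz equation, and convert them to absolute values using tissue resistance.

6. Include ileum as a positive control. Its active flux at 0.1 mM should exceed that of jejunum.

Evidence on the active share is thin, so she must establish it in her own mice at her own pH. Assigning it to NaPi-IIb requires an inhibitor or knockout. Secretion or edge damage can inflate even Jba. Finally, 70 mM exceeds normal luminal levels of roughly 6–35 mM and can create osmotic and electrical gradients, so it cannot reveal the passive share in vivo.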